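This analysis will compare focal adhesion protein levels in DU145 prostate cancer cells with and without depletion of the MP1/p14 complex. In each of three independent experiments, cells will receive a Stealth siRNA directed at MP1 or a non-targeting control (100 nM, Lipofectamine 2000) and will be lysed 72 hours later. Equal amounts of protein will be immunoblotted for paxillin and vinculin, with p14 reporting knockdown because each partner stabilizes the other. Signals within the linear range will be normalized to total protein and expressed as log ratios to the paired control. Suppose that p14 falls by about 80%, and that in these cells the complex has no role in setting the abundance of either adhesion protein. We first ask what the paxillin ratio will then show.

The depletion rests on a single siRNA at 100 nM, a dose at which a duplex can also repress unintended transcripts. The non-targeting control shares the lipid exposure and RNA load, but it has a different seed sequence, so effects peculiar to the MP1 duplex would not cancel in the ratio.

To alter this result, however, the duplex would have to act on paxillin itself or on something that sets its abundance, and do so strongly enough to register on a blot. Seed-mediated repression affects a minority of transcripts, usually modestly, and the Stealth modifications limit both sense-strand activity and interferon responses. Across a whole transcriptome some unintended changes are likely, but an appreciable change in one protein chosen beforehand is not, and nothing here points to paxillin as a target.

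We therefore expect a paxillin log ratio close to zero, corresponding to a knockdown-to-control ratio of about 1. Individual experiments will scatter around that value, by roughly 10 to 25% for a well-run blot, or about 0.15 to 0.3 log2 units. Vinculin should behave in the same way. By contrast, p14 will give a ratio near 0.2, or about −2.3 in log2 units. Since p14 depends on MP1 for its stability, this fall shows that the complex has been depleted and that an unchanged paxillin signal cannot be put down to failed transfection.

We will plot the three paired log ratios and report their mean with a 95% confidence interval. A mean near zero, with an interval that includes zero, will be read as no detectable change in paxillin per unit of total protein, and the width of the interval will show how large a change we can exclude. The conclusion will be that removing about four fifths of the complex leaves paxillin abundance essentially unchanged at 72 hours.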